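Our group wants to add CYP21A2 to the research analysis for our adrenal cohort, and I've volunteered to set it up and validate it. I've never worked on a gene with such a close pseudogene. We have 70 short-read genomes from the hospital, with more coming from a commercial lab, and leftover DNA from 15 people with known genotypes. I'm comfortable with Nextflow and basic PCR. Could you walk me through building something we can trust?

I would use a dedicated caller and validate it against long-range PCR plus MLPA. Standard pipelines miss or miscall variants here because CYP21A1P is about 98% identical across the exons, and most pathogenic alleles arise by exchange with it.

- Check the inputs first. Aim for PCR-free, 150 bp paired reads at 30x or more, and request FASTQs from both providers. Align everything to the same GRCh38 analysis set, since mishandled MHC alternate contigs divert reads from this locus. Use one aligner, version and set of options on all reads, because even supposedly equivalent pipelines may place them differently, and local realignment cannot recover those sent elsewhere.
- Use the DRAGEN CYP21A2 targeted caller if you can get access, starting from DRAGEN alignments. Parascopy is an open alternative for copy number and variants, though it needs more manual interpretation. Pin versions in Nextflow, and report copy number, variants, phase and an explicit unresolved category.
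- Review your 15 known genotypes. Ideally they cover the 30 kb deletion or chimeras, a duplication, the intron 2 splice variant, p.Ile173Asn, p.Val282Leu and p.Gln319Ter. Fill gaps with reference DNA, and add public genomes with long-read assemblies.
- Sequence those 15 by the same workflow as the cohort if they lack genomes, reserving DNA for confirmation. Run several through both providers, freeze your settings, and call them blind. Your validation covers only that alignment pipeline, so rerun these samples before accepting a change or a provider's own BAMs.
- Confirm with published gene-specific long-range PCR primers and Sanger sequencing, plus the MRC Holland CAH MLPA kit. Allow roughly 100 ng of intact DNA per reaction. You need both because a deletion or primer dropout can look like homozygosity.

Set acceptance criteria beforehand, such as every known pathogenic allele detected or flagged and no false positives. Even 15 correct out of 15 gives a lower 95% confidence limit near 80%, so keep confirming pathogenic calls, and investigate negatives that conflict with 17-hydroxyprogesterone results.

Watch especially for p.Gln319Ter, which often sits on a duplicated haplotype alongside a working copy and then does not confer carrier status. When phase or structure remains unclear, test parents or use PacBio HiFi with Paraphase.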